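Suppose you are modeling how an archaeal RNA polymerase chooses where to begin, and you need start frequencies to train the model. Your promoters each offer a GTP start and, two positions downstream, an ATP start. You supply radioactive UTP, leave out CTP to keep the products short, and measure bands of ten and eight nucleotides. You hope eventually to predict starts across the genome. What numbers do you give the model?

Most people would adjust each band for its label content and enter the ten-mer as upstream initiation. But withholding CTP makes an imperfect barrier. If another position needing CTP lies two beyond the first, a downstream chain that slips through also ends at ten. The band looks perfectly crisp, and your model learns leakage as though it were start preference. Anything from none to all of that band could be misassigned, and no general leak rate is established.

So ask which nucleotide those chains began with. Use γ-32P ATP, which tags only the downstream 5′ end. Leave out phosphatase, and run a dead-enzyme control, since kinases can transfer the tag. Call the long-to-short ratio in that lane r.

Now return to your body-labeled lane, run under the same conditions. If S is the short signal per labeled phosphate, the downstream total is S(1 + r). Subtract rSn from the long signal and divide by m for the upstream total, where n and m count labeled phosphates in the slipped and upstream chains. Those totals give your frequencies, assuming comparable turnover and negligible further slipping.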